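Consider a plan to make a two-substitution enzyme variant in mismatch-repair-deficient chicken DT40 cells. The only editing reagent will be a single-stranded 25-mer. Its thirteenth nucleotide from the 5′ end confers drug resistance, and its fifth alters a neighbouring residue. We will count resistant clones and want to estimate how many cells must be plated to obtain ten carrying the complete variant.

Let N be the cells plated, e the resistant clones per cell, and r the fraction of those clones that also acquire the outer substitution. The expected number of complete variants is N × e × r. Counting survivors measures only e.

Sharing an oligo does not make r equal to one. For this layout in repair-deficient mouse embryonic stem cells, r is about 0.1. A terminal locked nucleic acid (LNA) or acridine raises e but hardly moves r. Three phosphorothioates at linkages 5–6, 6–7 and 7–8, with an LNA at the selected base, bring r to about 0.9, though e × r need not rise.

Chicken cells may have different values, so both factors must be measured. Transfect the central-LNA oligo with and without those three linkages, obtain e from clone counts, and obtain r by sequencing about 20 clones from each. Ten variants then require, on average, N = 10/(e × r).

Choose the unprotected oligo if r is already high. Choose the protected one if r rises clearly and N is practical.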